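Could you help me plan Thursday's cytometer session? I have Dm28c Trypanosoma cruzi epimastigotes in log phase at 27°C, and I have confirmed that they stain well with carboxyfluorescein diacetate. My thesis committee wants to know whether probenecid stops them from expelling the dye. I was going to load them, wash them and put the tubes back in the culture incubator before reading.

Split the tubes between 37°C and 27°C. In your incubator alone, probenecid may look inactive, probably because controls export too slowly to become distinctly dimmer. Load for 30 minutes, wash and allow 30 minutes of efflux at each temperature, with about 7.5 mM probenecid throughout, since 5 mM may be insufficient. Gate at each vehicle control's 95th percentile and subtract its positives. Judge sensitivity at 37°C, and report 27°C as the insect condition. Strains may differ, so compare both arms, checking starting fluorescence and the warmed cells' viability.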